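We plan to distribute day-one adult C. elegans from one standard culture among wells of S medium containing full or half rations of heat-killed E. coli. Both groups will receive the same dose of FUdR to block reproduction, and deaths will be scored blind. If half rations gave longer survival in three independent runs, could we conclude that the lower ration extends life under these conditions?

Best answer: Most people would ask about offspring confusing the counts, but your FUdR covers that.

A subtler issue arises whenever a processed diet is cut: some ingredient may drop below what development requires, and stalled growth then passes for a treatment effect. Heat-killed E. coli can be that marginal, probably because heat damages nutrients. Halving it can divert larvae into the long-lived dauer stage, which takes roughly a thirtyfold dilution with live food. A survival curve could then compare arrested larvae with adults.

That requires larvae to experience the reduced ration, and yours never will. They will have matured together before the groups are formed, and adults cannot become dauers. So yes, a consistent difference would support your conclusion for this food and these FUdR-treated worms. Go ahead with the twofold dilution on day one of adulthood.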